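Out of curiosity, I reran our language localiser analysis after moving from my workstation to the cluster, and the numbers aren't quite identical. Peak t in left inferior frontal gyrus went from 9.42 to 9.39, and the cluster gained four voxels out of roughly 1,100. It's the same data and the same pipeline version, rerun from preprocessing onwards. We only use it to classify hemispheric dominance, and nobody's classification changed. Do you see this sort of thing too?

Yes, differences that small are normal when you change machines. Different processors, maths libraries and thread counts round numbers slightly differently, and iterative steps such as registration carry that forward, nudging a few borderline voxels across threshold. Some tools also use random seeds, so even two runs on one machine can differ.

A shift of 0.03 in t and four voxels in 1,100, with every classification unchanged, needs no fixing, so carry on with the cluster.

Just keep each study's participants on one platform where you can. If you ever need identical reruns, use a container, fix the seeds and run single-threaded on the same type of node.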